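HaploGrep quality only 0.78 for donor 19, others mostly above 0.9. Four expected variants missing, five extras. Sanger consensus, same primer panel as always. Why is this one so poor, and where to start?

My best bet is that the amplicons aren't all donor 19's mtDNA, since missing and extra variants together suggest a mosaic consensus. Start by marking all nine positions on your amplicon map, then look at their traces and the overlaps.

If they cluster in one or two amplicons, suspect a swapped tube, misnamed file or contamination. The extras will typically fit another haplogroup, often matching a donor from the same batch. Repeat those PCRs from the original extract, plus at least one other amplicon that distinguishes the two haplogroups, or re-extract if double peaks appear throughout. The odd amplicon is usually the intruder, but it can be the only one really from donor 19. If it changes to match the confirmed majority, replace it entirely. If it reproduces and the majority changes, resequence the whole genome.

If the cluster fits no human lineage, BLAST that read against the nuclear genome for a NUMT. Even a trusted panel can amplify one when a donor has a variant under a primer, so check the binding sites in the neighbouring reads. Reamplify with different primers or from a long-range product.

If the positions are scattered, look for poor calls at read ends or after C tracts, gaps filled with rCRS, and indels aligned differently from PhyloTree convention. Correct these, give HaploGrep the range actually covered, and rerun. EMPOP is useful for checking alignment and getting a second haplogroup call.

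Should everything hold on both strands from fresh PCRs of both odd and majority amplicons, and fit one lineage, keep the sequence. Poorly represented lineages do score lower, although four missing variants would make me check the next-best haplogroups too.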